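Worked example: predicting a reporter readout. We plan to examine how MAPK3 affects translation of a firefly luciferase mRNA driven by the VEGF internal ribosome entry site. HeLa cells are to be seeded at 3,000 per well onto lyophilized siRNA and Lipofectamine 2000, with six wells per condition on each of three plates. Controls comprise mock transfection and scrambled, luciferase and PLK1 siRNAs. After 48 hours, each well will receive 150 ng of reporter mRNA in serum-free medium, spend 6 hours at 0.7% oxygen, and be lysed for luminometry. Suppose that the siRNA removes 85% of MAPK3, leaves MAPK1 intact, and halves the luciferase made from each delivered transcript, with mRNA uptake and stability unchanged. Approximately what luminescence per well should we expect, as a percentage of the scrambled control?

We should expect about 50% of the scrambled control's luminescence.

Light output is proportional to the number of transcripts delivered multiplied by the luciferase made from each. Uptake and stability are unchanged and the yield per transcript is halved, so the prediction is 1 × 0.5 = 0.5. The 85% knockdown does not enter the calculation again, because its effect is already contained in that halving.

Since the reading is per well, we might ask whether two days of knockdown leaves fewer cells to make luciferase. That would lower the signal further, but it requires MAPK3 loss to slow growth or kill cells appreciably. MAPK3 encodes ERK1, and the intact MAPK1 product, ERK2, is generally the more abundant of the pair and can sustain proliferation. Cell numbers should therefore be close to those of the control. Both groups also share the same lipid exposure, serum withdrawal and hypoxia, so the general effects of those treatments cancel in the ratio.

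If scrambled wells average 100,000 light units above background, MAPK3 wells should average roughly 50,000.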